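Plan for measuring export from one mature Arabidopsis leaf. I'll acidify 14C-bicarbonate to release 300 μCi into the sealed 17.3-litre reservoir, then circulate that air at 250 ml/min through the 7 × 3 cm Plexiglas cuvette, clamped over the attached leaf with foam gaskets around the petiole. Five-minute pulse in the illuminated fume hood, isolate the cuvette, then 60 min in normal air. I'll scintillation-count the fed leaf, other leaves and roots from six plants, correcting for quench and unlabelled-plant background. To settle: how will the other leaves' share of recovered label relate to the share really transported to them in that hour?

Let's follow the fed leaf. It sits in light, receiving ample fresh CO2, and fixes label for five minutes. Labelled sucrose enters the phloem within minutes and keeps moving during the chase, provided we leave the petiole uncrushed and the lights on.

Meanwhile, its neighbours are photosynthesising beside the gasket. Could they fix escaped label? Roughly 22 μCi passes through the cuvette, of which a small leaf might fix 0.4 μCi and send 0.04 μCi to other leaves. A 1% leak releases about 0.2 μCi, so the neighbours would need to capture a fifth of it to match transport. With the hood sweeping gas away, they would probably capture under 1%, adding only a few percent to their counts. The puff on unclamping is similarly diluted. Serious distortion needs a gross leak or stagnant air, which a detached leaf standing in water beside the gasket would reveal.

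Respiration also removes some transported label, but over one hour that should change the shares only modestly.

We therefore expect the other leaves' share of recovered label to approximate the share really transported, mostly to young growing leaves. We should include the apex and hypocotyl in the harvest and stop metabolism promptly at 60 minutes.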